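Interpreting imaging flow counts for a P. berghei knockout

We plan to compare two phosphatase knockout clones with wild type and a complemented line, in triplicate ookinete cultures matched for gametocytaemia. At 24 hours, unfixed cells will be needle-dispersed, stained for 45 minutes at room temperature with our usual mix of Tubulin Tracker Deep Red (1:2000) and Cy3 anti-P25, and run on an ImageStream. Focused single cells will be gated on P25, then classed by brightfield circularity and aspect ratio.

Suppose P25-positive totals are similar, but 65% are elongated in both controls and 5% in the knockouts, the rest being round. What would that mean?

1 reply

Since the cells are alive during staining, it is worth asking first whether the preparation could create that difference. Tubulin Tracker Deep Red is taxane-based, and ookinete shape depends on subpellicular microtubules, so having it present during development would matter. You add it at 24 hours, though, when elongation is essentially finished. A brief exposure to a microtubule stabiliser is very unlikely to turn finished ookinetes into spheres, and your shape classes come from brightfield, so unequal dye uptake would not affect them.

Needle dispersal and the single-cell gate could lose ookinetes if the mutants were unusually fragile or sticky. However, going from 65% to 5% by selective loss would remove well over half of the P25-positive population, and your totals are similar. Ookinetes imaged end-on can look round, but flow tends to align them, and the controls show that your classifier recognises them well.

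A developmental difference could also come from unequal input or an unrelated mutation acquired during cloning. Matched gametocytaemia and similar P25 counts argue against a shortage of activated females, while two concordant clones and full rescue by complementation tie the effect to the phosphatase.

What remains open is the identity of the round cells. P25 appears on activated female gametes whether or not they are fertilised, and it persists on zygotes and ookinetes. Failed male gamete formation, failed fusion and zygote arrest before elongation would therefore all give your result. The lack of retorts favours an early block over a modest delay, but circularity cannot distinguish an unfertilised female from an arrested zygote.

I would be confident in reading this as a severe, gene-dependent defect in ookinete conversion, with female activation and P25 expression apparently preserved. Run the experiment as planned and report it in those terms, leaving the affected step open between male gametogenesis, fertilisation and early zygote development.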